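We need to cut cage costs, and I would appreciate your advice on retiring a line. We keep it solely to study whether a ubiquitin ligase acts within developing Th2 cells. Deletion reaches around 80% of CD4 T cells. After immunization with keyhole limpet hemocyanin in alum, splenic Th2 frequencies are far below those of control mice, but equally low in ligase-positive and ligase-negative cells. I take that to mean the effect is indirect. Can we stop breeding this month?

Keep the line, because you need its marrow. Your ligase-positive minority may be failing for lack of IL-4 from its deleted neighbors, which would conceal an intrinsic requirement.

Transplant congenically marked mutant and wild-type marrow 1:1 into irradiated hosts, making about 60% of donor T cells gene-sufficient. Wait eight weeks or longer, immunize, and compare the donors' Th2 frequencies within each recipient. If only the mutants fail, the ligase acts intrinsically and the line earns its cages. If both fail, retry with less mutant marrow. Retire it only if both respond normally.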